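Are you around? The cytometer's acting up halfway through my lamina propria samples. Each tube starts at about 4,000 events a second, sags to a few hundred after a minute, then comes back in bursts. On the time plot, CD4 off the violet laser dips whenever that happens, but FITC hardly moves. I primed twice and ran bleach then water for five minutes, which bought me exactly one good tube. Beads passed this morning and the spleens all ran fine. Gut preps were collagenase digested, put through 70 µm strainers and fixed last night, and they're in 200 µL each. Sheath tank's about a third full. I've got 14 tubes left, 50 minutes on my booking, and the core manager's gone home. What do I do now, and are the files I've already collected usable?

It's most likely gut clumps causing partial clogs, which upset laser timing and drop the violet signal. Refilter each tube through 35 to 40 µm mesh just before running, and dilute to 400 µL with buffer containing 2 mM EDTA.

First top up the sheath, check the lid seal, bleed the filter, and run bleach then water for three minutes each. Acquire priority samples first, on medium, about two minutes each with water between. If a spleen now sags too, stop and message the manager. Fixed leftovers will keep overnight, dark at 4°C.

Your files are probably salvageable. Gate on stable stretches of time, checking every laser, and rerun any left with too few cells. Don't trust absolute counts from the interrupted runs.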